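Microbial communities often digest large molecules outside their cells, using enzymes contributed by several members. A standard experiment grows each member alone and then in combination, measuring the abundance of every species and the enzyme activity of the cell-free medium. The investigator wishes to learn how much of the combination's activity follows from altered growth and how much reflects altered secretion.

The answer depends on how activity varies with population size. Accumulated enzyme can plateau, possibly because digestion products repress its expression. Multiplying monoculture activity per cell by community abundance then exaggerates the contribution of an expanding species and understates that of a shrinking one. The relationship must be measured.

First, express activity as a rate, since fractions of substrate consumed are not additive. Verify that rates add in mixed monoculture supernatants after correcting for dilution. Enzymes that act synergistically or destroy one another fall outside this method.

Second, grow every species alone, including vigorous ones, to final densities covering its monoculture and community values. Keep starting substrate and harvest time fixed.

Third, raise the density of any dependent strain with graded additions of partners' spent medium, beginning around 1:40 to 1:10. Remove enzyme by ultrafiltration, using for example a 30 kDa cutoff for amylases above 50 kDa, and confirm that the filtrate is inactive. Unless different donors yield a common curve, density alone does not determine output.

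Fourth, fit Vᵢ(n) = uᵢn/(Kᵢ + n), where n is final density, uᵢ the plateau and Kᵢ the half-saturation density. Compare a proportional fit, because evidence for saturation covers few organisms and conditions. Well below Kᵢ, per-cell scaling works. Well above it, abundance hardly matters.

Fifth, calculate P = ΣVᵢ(nᵢ,mix) and S = ΣVᵢ(nᵢ,alone). Check S against the summed monoculture measurements and retain that sum as a benchmark. It suffices when all species remain on their plateaus. The curves may predict no better, but they allow growth to be separated from other effects.

Finally, for observed activity O, report P − S as the population effect and O − P as the apparent secretion change, propagating fitting and counting errors. Give both, as they may partly cancel. If O is below one species' predicted contribution, that species supplied less than expected. Regulation remains an inference, since calibration errors enter the remainder, and predictions involving rescued strains may run high.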